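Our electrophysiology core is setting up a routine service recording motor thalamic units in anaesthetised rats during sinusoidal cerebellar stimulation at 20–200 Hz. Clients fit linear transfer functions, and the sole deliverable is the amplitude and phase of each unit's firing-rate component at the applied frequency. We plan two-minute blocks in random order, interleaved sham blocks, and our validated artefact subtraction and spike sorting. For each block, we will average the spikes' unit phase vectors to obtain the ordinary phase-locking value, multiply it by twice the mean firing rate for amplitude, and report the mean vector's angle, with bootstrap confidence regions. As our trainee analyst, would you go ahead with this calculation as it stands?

I first need to check what this calculation estimates. With N spikes in time T, the phase-locking value is the length of the summed phase vectors divided by N. Multiplying by 2N/T cancels N and leaves 2/T times the length of that sum, which is exactly the spike train's Fourier amplitude at the applied frequency. The angle is the corresponding phase. This holds even if the response is far from sinusoidal, since harmonics are orthogonal to the fundamental over whole cycles. Each block contains 2,400 to 24,000 cycles, so a leftover partial cycle is negligible.

My next concern is the upward bias of phase-locking values at low spike counts. For an illustrative Poisson unit firing at 10 spikes/s, I have 1,200 spikes, a chance locking value near 0.03 and an amplitude floor near 0.5 spikes/s. A true modulation of 3 spikes/s would be inflated by only about 1%. Responses near the floor will be poorly determined, but their confidence regions will tend to include the origin, and the shams show the background directly. The complex coefficient itself, which is what a transfer function fit needs, has no such bias.

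Thalamic bursting under anaesthesia makes spikes dependent and can raise that floor. It leaves the Fourier identity intact, though resampling individual spikes would understate the uncertainty. Segments a few seconds long preserve bursts and still give me dozens of pieces per block.

Stimulus artefact could be large enough to matter, because losing spikes at a fixed phase mimics modulation, but the subtraction and sorting are already validated. Timing jitter of 0.1 ms is about seven degrees at 200 Hz and costs under 1% of amplitude. Anaesthetic drift over minutes is spread across frequencies by the random order and tracked by the shams.

I see no material risk of this calculation misrepresenting the quantity clients want. I would go ahead as it stands, with the planned bootstrap drawn over time segments.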